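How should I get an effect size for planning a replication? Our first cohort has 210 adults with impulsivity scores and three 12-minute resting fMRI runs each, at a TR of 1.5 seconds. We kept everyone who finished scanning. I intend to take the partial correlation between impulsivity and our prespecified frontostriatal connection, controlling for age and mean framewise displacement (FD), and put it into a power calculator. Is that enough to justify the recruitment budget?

First find out how much that correlation depends on movement. Jitter, slow fluctuations and rare lurches can yield identical mean FD. If impulsive people move in a distinctive way, you could be budgeting to replicate an artifact.

1. For every run, calculate FD's mean, median, standard deviation, skewness and log maximum. Fit a gamma distribution and save its shape and log scale.
2. Apply a maximal overlap wavelet transform. Level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. At your TR, take the fraction of variance in levels 3–5 (about 0.01–0.08 Hz) and the log ratio of variance in levels 1–2 to level 6 (about 0.005–0.01 Hz).
3. Estimate the Hurst index, a measure of persistence, from second differences, their wavelet equivalent, and the slope of log wavelet variance across levels. MATLAB's wfbmesti does all three.
4. Average the twelve features over runs, since spectral and Hurst values are noisy in single scans. Standardize across participants, run principal component analysis, and confirm that split halves give similar loadings.
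5. Regress the first five components out of your connectivity matrices. Use partial least squares with permutations to test whether the features still predict the residuals, and add components until they don't. Do not skip this check, because the evidence for five is preliminary and your pipeline may need more.
6. Test impulsivity against every feature and component. Even a minor component can track a trait.
7. Estimate your correlation with age and mean FD, then with age and the retained components. Report both.

Base the budget on a conservative value within the component-adjusted correlation's confidence interval. For 80% power at a two-sided alpha of 0.05 with k covariates, N ≈ (2.80/atanh(r))² + 3 + k.

The estimate could move either way. Shrinkage doesn't prove artifact, because adjustment can remove real impulsivity variance. Stability shows robustness to the measured motion features, while leaving breathing and global signal differences as possible explanations.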